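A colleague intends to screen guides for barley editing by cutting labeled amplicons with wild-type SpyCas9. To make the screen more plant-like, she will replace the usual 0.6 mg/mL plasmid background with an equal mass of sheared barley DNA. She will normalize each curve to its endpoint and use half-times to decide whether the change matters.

Similar half-times could persuade her that nothing changed while most target remains uncut. At this dose, salmon DNA can cap cleavage near one fifth with a fast rate resembling that in plasmid. My own suspicion is that diverse sequences and free ends provide extra binding sites, and barley might do likewise.

She should compare no competitor, plasmid and barley DNA over two hours, reporting plateaus as fractions of total target alongside rates. If they differ or cleavage is absent, she should try diluting each separately. I recommend completing that comparison before screening.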